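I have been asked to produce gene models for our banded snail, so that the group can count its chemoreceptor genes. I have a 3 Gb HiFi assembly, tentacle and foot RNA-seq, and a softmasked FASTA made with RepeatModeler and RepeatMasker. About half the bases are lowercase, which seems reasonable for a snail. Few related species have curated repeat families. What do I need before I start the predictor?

I need to finish that mask, because both programs can overlook long satellites, potentially tens of percent of an assembly. I'll hardmask interspersed repeats in a copy, run standalone Tandem Repeats Finder on it (`2 7 7 80 10 50 500 -d -h -l 10`), and merge its intervals with RepeatMasker's. That union supplies both my repeat total and the softmask on the original assembly. Class percentages stay provisional, since pipelines label differently. Any benefit to gene accuracy is unmeasured, so I'll check that RNA-supported coding exons largely stay uppercase.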